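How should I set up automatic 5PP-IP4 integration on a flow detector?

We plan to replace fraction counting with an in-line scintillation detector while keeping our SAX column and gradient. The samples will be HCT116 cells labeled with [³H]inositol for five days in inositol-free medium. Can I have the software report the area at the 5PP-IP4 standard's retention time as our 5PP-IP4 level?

Run an IP6K1/IP6K2 double knockout beside wild type first. In HCT116, that deletion greatly shrinks the peak but leaves a remnant, and changing detectors won't remove it. A neighboring minor IP5 peak rises, so set separate windows using radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5, checking that they resolve through your flow cell. Normalize areas to lipid counts, then calculate 1 − knockout/wild type for the net IP6K-dependent share. Assign the entire peak to 5PP-IP4 only if your knockout reaches baseline. Otherwise, call the difference IP6K-dependent and the remainder unidentified.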